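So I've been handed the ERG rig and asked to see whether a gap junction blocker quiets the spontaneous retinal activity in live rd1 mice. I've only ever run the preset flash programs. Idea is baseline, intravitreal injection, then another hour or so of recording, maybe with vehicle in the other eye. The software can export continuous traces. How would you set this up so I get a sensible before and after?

I'd use meclofenamic acid, injecting 1 microlitre of about 0.5 mM for roughly 100 micromolar in the vitreous, with matched vehicle in the other eye.

First confirm you can see the rhythm in an uninjected rd1 mouse. Record continuously in darkness at 37 degrees, sampling at 1 kHz with a 0.3 to 300 Hz passband and no averaging. Anaesthetic type and depth can change the rhythm, so keep both constant. Use ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally) and expect a broad peak around 10 to 15 Hz. It lasts about an hour, so start scheduled 10% ketamine top-ups before then, checking reflexes. Avoid diazepam, which nearly abolishes the rhythm, and isoflurane, which may suppress it. Urethane slows and sharpens it.

Take 15 minutes of baseline, inject under dim red light, reseat the electrodes and record for 60 minutes. Compare peak frequency and 5 to 20 Hz power with each eye's baseline, then against vehicle, in about six mice. Include a wild-type flash ERG after injection to check for general retinal suppression.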